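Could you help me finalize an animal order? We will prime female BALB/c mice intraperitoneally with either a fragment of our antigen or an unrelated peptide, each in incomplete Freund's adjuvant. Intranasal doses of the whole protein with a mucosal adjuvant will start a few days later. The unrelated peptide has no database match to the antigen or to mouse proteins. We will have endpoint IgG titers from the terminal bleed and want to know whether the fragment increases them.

Order enough mice for four groups. In this kind of regimen, at least one unrelated peptide cuts anti-protein titers about threefold despite resembling neither the antigen nor mouse proteins. Whether yours does is unknown, but if so, a fragment with no effect would win your comparison.

Prime with fragment in adjuvant, control in adjuvant, adjuvant alone or buffer. Adjuvant alone is the essential addition, while buffer reveals what the adjuvant itself contributes. Take all four through the same complete intranasal schedule, because an early pilot cannot show that a control is inert.

Analyze terminal log titers by ANOVA, with confidence intervals for each peptide group minus adjuvant alone. A control that matches within a narrow interval is adequate for this readout and regimen. A lower one should be reported as suppressive, and an inconclusive interval calls for more mice.

Assay the terminal sera against both peptides too, though antibodies to the control would not explain a drop. Conclude that the fragment increases titers only if it beats both adjuvant alone and the control.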